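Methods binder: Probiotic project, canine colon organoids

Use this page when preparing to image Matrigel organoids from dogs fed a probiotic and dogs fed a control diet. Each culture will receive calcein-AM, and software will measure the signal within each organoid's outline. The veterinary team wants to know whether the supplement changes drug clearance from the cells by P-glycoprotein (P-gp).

1. Label the output "calcein brightness," because esterase activation affects it, and apical-in organoids pump inside the measured outline.

2. Avoid equating bright with weak efflux. Mice colonized with human microbes have more colonic P-gp than germ-free mice, yet brighter colon organoids. This may or may not carry over to dogs or probiotics.

3. Compare groups with and without saturating selective P-gp inhibition at fixed settings, since a lasting gap implicates something beyond P-gp.

4. Given only these images, send the team the brightness result and state that the P-gp effect is unresolved.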